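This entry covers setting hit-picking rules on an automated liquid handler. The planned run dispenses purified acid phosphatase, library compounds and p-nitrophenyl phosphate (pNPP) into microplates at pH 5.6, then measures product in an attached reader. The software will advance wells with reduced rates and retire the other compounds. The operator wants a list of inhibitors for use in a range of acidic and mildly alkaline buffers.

**Problem:** A technically perfect run can retire real inhibitors. In pNPP assays of purified bacterial Hel, 100 µM cyclic AMP is stimulatory at pH 5.6 and inhibitory at pH 8. Better dispensing cannot expose such a compound, and other enzymes cannot be presumed exempt.

**Correction:** Program paired plates, one with acetate at pH 5.6 and one with Tris at pH 8. Use 15 nM enzyme, 1 mM pNPP and 100 µM compound, placing ligand-free controls and enzyme-free blanks on both. Transfer timed 60 µL aliquots into 100 µL of 3 M NaOH and read at 405 nm. Normalize blank-corrected slopes within each plate. Lengthen incubation until controls clearly exceed blanks, and advance reproducible inhibitors from either plate.

**If compounds are already retired:** Retest them in triplicate in both buffers, taking stimulators first. One that inhibits only at pH 8 justifies rescreening the remaining rejects there, although it cannot distinguish pH from buffer effects. If none inhibits, retire only those retested. Confirm all retained hits at their working pH and in their working buffer.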